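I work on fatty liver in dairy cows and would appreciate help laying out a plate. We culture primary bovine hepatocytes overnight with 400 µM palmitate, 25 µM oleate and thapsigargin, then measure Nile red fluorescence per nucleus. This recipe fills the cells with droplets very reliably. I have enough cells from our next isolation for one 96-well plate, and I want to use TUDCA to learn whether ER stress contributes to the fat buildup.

Heavily loaded hepatocytes store plenty of fat without any added stressor, and TUDCA rescue that is clear at low palmitate can disappear at high palmitate. Your recipe could therefore miss it.

Keep the oleate and run 0, 50, 100, 200 and 400 µM palmitate. At each dose, compare fatty acids only (F), fatty acids with thapsigargin (S), and that mixture after TUDCA (R). Judge rescue as (S − R)/(S − F) at the lowest dose where S clearly exceeds F. Human-cell thresholds may not transfer to cattle, so confirm that dose in further isolations.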